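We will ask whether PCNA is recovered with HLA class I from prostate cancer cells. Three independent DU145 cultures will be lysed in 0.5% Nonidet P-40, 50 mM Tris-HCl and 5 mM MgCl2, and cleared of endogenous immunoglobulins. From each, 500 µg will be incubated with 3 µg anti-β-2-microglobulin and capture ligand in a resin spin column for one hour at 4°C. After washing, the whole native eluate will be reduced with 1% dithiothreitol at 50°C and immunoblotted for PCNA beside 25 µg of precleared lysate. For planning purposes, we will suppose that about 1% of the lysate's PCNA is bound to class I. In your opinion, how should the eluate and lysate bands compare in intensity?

Your eluate comes from twenty times as much lysate as the input lane. If 1% of the PCNA is bound, complete recovery gives the PCNA content of 5 µg of lysate, set beside 25 µg.

I first considered whether the antibody could run out. Three micrograms provides about 40 pmol of binding sites, against roughly a few picomoles of class I in this much lysate, so capacity should be adequate even with some free β-2-microglobulin. Incomplete capture and dissociation during washing are more likely losses, and both would weaken the band.

PCNA could also stick to the antibody, ligand or resin, particularly in a buffer without added salt. To bring the eluate level with the input, however, about 4% of all the PCNA would have to survive washing nonspecifically, which is unlikely for a soluble protein. A background of a few tenths of a percent is more plausible and would leave the ranking unchanged. It could still account for a faint band, so run an isotype-matched antibody column before attributing the signal to class I.

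I would expect the eluate band to be clearly weaker than the lysate band, about one fifth as intense at full recovery and probably somewhat less in practice. Loading 1, 2.5 and 5 µg of lysate as well would bracket it. A faint band above the isotype control is just what your 1% assumption predicts.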